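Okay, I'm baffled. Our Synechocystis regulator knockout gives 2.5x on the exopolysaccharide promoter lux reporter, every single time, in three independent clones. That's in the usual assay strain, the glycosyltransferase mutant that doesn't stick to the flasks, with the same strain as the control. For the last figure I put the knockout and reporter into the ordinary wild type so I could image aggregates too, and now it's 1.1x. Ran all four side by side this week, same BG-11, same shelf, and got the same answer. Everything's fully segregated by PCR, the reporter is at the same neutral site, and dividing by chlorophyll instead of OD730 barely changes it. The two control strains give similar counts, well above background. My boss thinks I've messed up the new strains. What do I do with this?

Your strains are probably fine, and the effect likely depends on the background. The glycosyltransferase mutation changes the very pathway you're reporting on, so the regulator may matter only there, perhaps through altered polysaccharide or envelope stress. Sharing that mutation with the control cancels its influence only if the two mutations don't interact. Similar control counts don't exclude an interaction, and independent clones would all reproduce it.

I'd do these in order:

1. Check for a clumping artefact, since aggregates can limit light and oxygen and skew sampling. Read all four before and after thorough dispersal, including cells stuck to the flask, and confirm by promoter-proximal lux RT-qPCR. If the wild-type knockout shows increased RNA, fix the assay.
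2. Restore the glycosyltransferase in the assay strain and its knockout. If 2.5x falls towards 1.1x, you have a genetic interaction. Deleting it in your new pair is the reciprocal test, and recovering 2.5x would also vindicate your constructs. Start now, because segregation takes weeks.
3. If the effect doesn't follow the glycosyltransferase, sequence both parents and the new knockout. Synechocystis lab substrains differ substantially, and suppressors can arise during segregation.

Meanwhile, sequence the reporter and test two more independent wild-type knockout clones, which addresses your boss's concern cheaply.

Show all four strains in the figure and limit the 2.5x claim to the glycosyltransferase mutant background. If the checks hold, report 1.1x with its confidence interval as the effect in wild type, and compare backgrounds using the interaction term of a two-way ANOVA on log activity. Image the aggregates anyway, since they could change without this promoter responding.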